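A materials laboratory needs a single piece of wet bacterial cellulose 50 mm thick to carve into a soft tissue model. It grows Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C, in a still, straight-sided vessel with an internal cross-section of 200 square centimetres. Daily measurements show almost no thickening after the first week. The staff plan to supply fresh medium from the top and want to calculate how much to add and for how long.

Begin with where the thickness comes from. The cells need both oxygen and nutrients, so they make cellulose near the upper face, which becomes increasingly remote from the broth. Feeding that face restores its supply. A liquid depth of d millimetres over A square centimetres has a volume of V = 0.1 × A × d millilitres. Taking d = 1 gives 20 mL per day.

Now consider what holds the pellicle up. If it merely floats, its increasing weight lets a feed submerge it. Production moves to the liquid surface, and a disconnected sheet begins. This can recur every few days, making the measured height H = h₁ + h₂ + … + hₙ, while the largest usable piece is just the largest term. The laboratory needs n = 1, and modest feeding does not guarantee that. The first pellicle must be kept from moving.

It follows that a rigid, level support belongs exactly where that pellicle will appear. Hang woven stainless mesh from the vessel's lip and bring the inoculated medium up to it. Since attachment depends on ingrowth, the opening size matters. Near 0.2 mm the cellulose gains no purchase, whereas at 2 mm it locks in and more is sacrificed on removal. Choose about 1 mm.

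When the first pellicle has formed, begin the daily 20 mL and leave the support at its original height. Feeding time is the remaining thickness divided by the growth rate. With a rate just short of 1 mm per day, allow around two months and over 50 mm of clearance, updating the estimate from daily readings. Should fluid separate any layers, examine the anchorage before lowering the feed for persistent pooling.

Finally, verify that n = 1 by peeling, washing and sectioning the piece vertically. Its laminations should stay joined when pushed sideways.

The aperture and feed depth are practical estimates, and it is unknown whether far smaller feeds could replace anchoring. A parallel vessel on the same feed without mesh will reveal the support's effect.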